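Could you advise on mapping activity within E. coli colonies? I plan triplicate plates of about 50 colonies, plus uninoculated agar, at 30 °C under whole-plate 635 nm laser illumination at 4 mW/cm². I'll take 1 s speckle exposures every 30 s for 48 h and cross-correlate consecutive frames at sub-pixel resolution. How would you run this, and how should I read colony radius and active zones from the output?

Let's start with what changes a speckle pattern: scatterers moving by a fraction of a wavelength. Growing cells do this by pushing their neighbours outward and upward. Drying agar and vibration do it too, but without growth we would see broad drift shared with blank agar, rather than expanding patches centred on colonies. Our uninoculated plate and the gaps between colonies let us remove that background.

Could the laser change the growth? We deliver 40 W/m², and translucent agar absorbs little red light. Assuming roughly 5–10% absorption and heat loss of 10–20 W/m² per degree, we get a few tenths of a degree. We would need several degrees to reshape growth substantially. E. coli also absorbs weakly at 635 nm, so appreciable photodamage is unlikely.

Could we miss activity? Very fast rearrangement can destroy the correlation and make the fitted shift meaningless, so we keep peak height alongside displacement. A quiet region has high correlation and little shift.

We can run this as planned, with plates equilibrated, humidified and free of lid condensation, fixed camera settings, a dark backing and speckles spanning two to three pixels. We correlate small windows, subtract local agar drift, and average displacement magnitude over roughly 30 minutes. Radius is the outer boundary where activity exceeds the blank, checked against the final visible outline. We should expect an active disc that becomes an advancing ring as the nutrient-limited centre quietens. That ring maps growth-driven motion, including cells being pushed, and the quiet centre need not be dead.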